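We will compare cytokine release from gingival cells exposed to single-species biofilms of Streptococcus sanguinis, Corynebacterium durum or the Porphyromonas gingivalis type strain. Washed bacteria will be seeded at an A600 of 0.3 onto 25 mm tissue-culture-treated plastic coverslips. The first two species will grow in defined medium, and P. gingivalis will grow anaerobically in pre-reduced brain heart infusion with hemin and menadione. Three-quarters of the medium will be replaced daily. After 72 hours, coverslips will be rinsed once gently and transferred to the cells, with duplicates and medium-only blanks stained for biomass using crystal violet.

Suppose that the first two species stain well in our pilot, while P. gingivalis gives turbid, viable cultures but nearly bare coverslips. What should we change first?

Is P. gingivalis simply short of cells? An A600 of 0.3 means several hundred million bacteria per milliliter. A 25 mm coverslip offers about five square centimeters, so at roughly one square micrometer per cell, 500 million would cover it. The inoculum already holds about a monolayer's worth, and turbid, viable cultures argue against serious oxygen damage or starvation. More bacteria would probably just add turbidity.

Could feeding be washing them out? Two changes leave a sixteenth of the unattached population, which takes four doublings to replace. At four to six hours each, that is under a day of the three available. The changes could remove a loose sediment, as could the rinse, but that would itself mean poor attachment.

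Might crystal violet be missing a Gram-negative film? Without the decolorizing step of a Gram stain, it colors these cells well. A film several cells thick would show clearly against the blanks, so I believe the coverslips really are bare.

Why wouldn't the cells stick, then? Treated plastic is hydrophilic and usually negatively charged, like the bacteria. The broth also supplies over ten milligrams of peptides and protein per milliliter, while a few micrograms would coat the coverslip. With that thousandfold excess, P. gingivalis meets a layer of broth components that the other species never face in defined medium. Still, an adsorbed layer could help attachment as easily as hinder it, so I cannot convict the surface. My estimate also showed only that there are enough cells. With a monolayer's worth present from the outset, could there be too many?

No calculation from these conditions settles that. What has been found experimentally for this organism is that dense starts often leave little attached film, whereas an A600 near 0.01 can establish well on treated plastic in this broth, despite daily feeding. Nutrient exhaustion or loose settling might explain it, but neither is demonstrated, and the pattern itself is only sparsely documented.

I would first seed P. gingivalis thirtyfold lighter, at 0.01, and keep everything else the same, including 0.3 for the two species that already work. As a check, include coverslips at 0.03, 0.1 and 0.3, and compare their crystal violet above the blanks after the usual rinse at 72 hours. I have moderate confidence that fewer cells will give you more biofilm.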